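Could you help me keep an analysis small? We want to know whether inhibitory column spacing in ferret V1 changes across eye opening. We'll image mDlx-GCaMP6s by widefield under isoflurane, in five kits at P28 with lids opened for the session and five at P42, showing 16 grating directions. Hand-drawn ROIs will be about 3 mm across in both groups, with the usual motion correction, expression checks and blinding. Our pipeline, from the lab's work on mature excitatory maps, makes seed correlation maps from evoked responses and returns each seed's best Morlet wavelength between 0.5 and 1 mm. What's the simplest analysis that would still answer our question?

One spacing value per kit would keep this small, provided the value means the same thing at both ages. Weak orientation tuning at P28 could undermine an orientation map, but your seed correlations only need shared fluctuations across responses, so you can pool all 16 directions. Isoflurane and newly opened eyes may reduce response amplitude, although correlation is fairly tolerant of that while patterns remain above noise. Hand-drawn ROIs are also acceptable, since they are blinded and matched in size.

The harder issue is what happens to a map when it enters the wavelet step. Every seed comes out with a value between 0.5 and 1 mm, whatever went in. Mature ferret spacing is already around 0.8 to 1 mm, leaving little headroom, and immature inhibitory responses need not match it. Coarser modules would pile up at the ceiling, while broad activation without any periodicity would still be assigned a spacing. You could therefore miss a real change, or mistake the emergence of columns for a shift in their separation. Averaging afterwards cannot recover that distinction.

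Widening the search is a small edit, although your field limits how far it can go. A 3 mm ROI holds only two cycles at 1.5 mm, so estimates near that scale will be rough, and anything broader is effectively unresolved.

Would a clear peak inside a wider range show that columns exist, though? Consider a P28 map that is correlated everywhere. Once masked, it has a sharp boundary and a definite size, and a wavelet responds to both. The outline alone could therefore supply a preferred wavelength, and ROIs of about 3 mm would supply much the same one in every kit. Neither a plausible value nor agreement between animals would rule that out. We cannot tell in advance where that wavelength falls in your pipeline, but it is cheap to compute.

I would keep the pipeline and pass one uniform map through each kit's own ROI with identical settings, substituting a smooth, nonperiodic decay if the code removes the mean. Test each age's per-kit wavelengths against these paired nulls, and look at the real maps for repeating patches. If both ages pass, compare five against five and report the difference in millimetres. If P28 matches its null, the number may only describe your ROI, so report that evoked spacing could not be established at that age, without claiming that modules are absent.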